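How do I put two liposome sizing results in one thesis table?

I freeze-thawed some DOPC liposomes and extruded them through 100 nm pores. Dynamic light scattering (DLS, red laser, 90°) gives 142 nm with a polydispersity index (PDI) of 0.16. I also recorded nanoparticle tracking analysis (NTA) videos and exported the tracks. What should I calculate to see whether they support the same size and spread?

Best answer: NTA follows vesicles individually, whereas DLS pools their scattered light, favouring brighter ones. That invites a thin-shell intensity conversion, but skip it. Expect it to undershoot PDI by roughly 40%, making your liposomes look misleadingly uniform while doing little for the diameter gap.

Run iterative maximum likelihood on your tracks and retain each diameter's count fraction, pᵢ. Tabulate m = Σpᵢdᵢ beside 142 nm and Σpᵢ(dᵢ − m)²/m² beside 0.16, labelling the weightings. The widths usually match within 0.05, though that guide is lightly tested, so check repeat preparations.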